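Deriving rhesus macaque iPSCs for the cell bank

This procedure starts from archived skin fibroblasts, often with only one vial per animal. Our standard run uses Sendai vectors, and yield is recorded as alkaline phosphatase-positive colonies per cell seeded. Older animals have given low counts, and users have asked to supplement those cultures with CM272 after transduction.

Colonies form only if Sendai keeps replicating its RNA to supply the factors.

1. Omit CM272 from Sendai runs. It can abolish human colonies, probably through interferon responses, so additional wells are unlikely to help.
2. Switch to episomal plasmids if you want the drug, because they need no RNA replication.
3. Check spare cells for OAS1, MX1 and MX2 induction, because evidence is slim and comes from human cells. If these rise, budget for zero treated Sendai colonies and pilot only three wells per arm.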